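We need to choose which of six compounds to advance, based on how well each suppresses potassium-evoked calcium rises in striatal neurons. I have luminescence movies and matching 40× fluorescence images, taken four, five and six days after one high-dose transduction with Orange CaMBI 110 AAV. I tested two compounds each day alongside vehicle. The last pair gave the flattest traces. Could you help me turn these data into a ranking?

Score the fluorescence images before ranking anything. Heavily expressed CaMBI can aggregate widely by day 5, and punctate cells give dim, flat traces regardless of treatment, which mimics inhibition. The onset is uncertain, so check your vehicle dishes across days. With traces and treatments hidden, remove punctate cells and report the fraction lost per dish. Then compare the diffuse cells with diffuse vehicle cells from the same day. If few remain, leave those compounds unranked. Retest them in staggered cultures, each inspected from day 3 and scheduled for day 4.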